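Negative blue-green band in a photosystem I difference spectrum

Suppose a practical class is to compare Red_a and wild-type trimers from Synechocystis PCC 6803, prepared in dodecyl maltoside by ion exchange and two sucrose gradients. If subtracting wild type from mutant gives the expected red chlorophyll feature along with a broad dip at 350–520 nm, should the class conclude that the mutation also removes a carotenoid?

Most people would first extract and quantify the pigments, but extracts count loosely bound and integral carotenoid together. Unequal loose carotenoid can survive this purification, and extra in the wild type creates just this dip.

Keep the original scans. Put both samples through one more 10–30% sucrose gradient (242,832 × g, 12 hours), collect the trimers, and repeat the subtraction with the same normalization. This largely removes the loose-carotenoid signal and leaves the red feature nearly unchanged. Expect the dip alone to fade, and then report it as loose pigment.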